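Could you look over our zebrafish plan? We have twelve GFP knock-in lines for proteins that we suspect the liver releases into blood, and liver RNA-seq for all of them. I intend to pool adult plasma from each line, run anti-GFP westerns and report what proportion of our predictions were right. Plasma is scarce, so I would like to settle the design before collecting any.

Budget plasma for at least five more lines, each carrying a comparable knock-in tag on a protein already proven to circulate. Cover your candidates' range of size, abundance and processing. Without them, you cannot tell how much of a low proportion is due to lost tags, disrupted secretion or faint bands. Such blots can overlook half or more of true positives, although that estimate comes from sparse fly evidence and needs measuring in fish.

Collect and blot everything alike, with untagged fish to reveal background and an intracellular GFP line to reveal leakage during bleeding. Require a reproducible band of the predicted size that neither control explains.

Divide the established proteins you detect by all those tested to get sensitivity, s. The false-negative rate is 1 − s. If none appears, fix the assay first. Otherwise, report your confirmations beside 12 × s, the yield expected if every prediction is right. Rough agreement is compatible with good predictions but confirms no missing protein. A large shortfall suggests mistaken predictions or more easily detected controls.

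Finally, don't assume that liver RNA levels explain the blanks. Check by comparing detected and undetected lines with a Mann–Whitney test.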